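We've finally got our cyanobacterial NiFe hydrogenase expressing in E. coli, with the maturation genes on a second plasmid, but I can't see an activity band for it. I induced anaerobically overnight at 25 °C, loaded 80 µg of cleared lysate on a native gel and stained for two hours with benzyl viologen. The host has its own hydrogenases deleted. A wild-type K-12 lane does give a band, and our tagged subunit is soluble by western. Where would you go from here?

My best bet is incomplete maturation, since a soluble subunit can still lack its active site. First, though, check whether the gel is missing activity, because cyanobacterial Hox complexes dissociate easily and need reductive activation.

Assay fresh, anaerobically prepared lysate in sealed vials with 5 mM methyl viologen and 10 mM dithionite, measuring hydrogen by GC against an empty-vector control. If it's active, enrich through the tag, preactivate under hydrogen with NADH, and stain overnight with benzyl viologen plus 1 mM tetrazolium chloride. Keep the gel sealed under 100% hydrogen, flushed at a safely vented station, since an anaerobic chamber's few percent may leave some Hox forms unstained even when your K-12 control works.

If it's inactive, confirm expression of HoxY, all six Hyp proteins and especially HoxW, which host proteases are unlikely to replace. Compare HoxH mobility with and without the maturation plasmid to check cleavage. Then try gentler induction at 18 °C with 25 µM nickel and 100 µM iron.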